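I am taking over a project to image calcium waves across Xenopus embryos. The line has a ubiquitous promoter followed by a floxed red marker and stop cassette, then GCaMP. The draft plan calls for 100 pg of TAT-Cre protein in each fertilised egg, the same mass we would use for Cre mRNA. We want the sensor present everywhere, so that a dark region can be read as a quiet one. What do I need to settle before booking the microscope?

The amount of protein comes first. Even in a zebrafish egg, 100 pg of TAT-Cre is too little for detectable recombination, and 0.5 ng leaves mostly mosaics. It takes about 1 ng to convert most healthy larvae fully. I suspect mRNA gets by on less because each molecule is translated over and over. For us, unconverted patches would look like silent tissue.

The fish starting dose is 2 nL at 1 µg/µL, but a frog egg is much bigger and may well need more. I cannot just flood it, either, given that 10 ng leaves about half of zebrafish embryos dead or malformed.

I will inject sibling eggs before first cleavage with 0.5, 1, 2 and 5 ng, in calibrated drops suited to Xenopus, and include mock injections. If the top group is healthy but patchy, I will extend the series upward. I will score health early, then loss of red in tadpoles, backed by PCR for the intact stop cassette, since seeing some GCaMP does not show complete conversion. I will book imaging with the dose that gives the most healthy animals free of red.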